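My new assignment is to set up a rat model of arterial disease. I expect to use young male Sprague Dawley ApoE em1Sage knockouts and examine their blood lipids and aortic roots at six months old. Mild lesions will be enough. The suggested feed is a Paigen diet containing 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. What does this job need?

Lesions develop in these rats because, without ApoE, lipids accumulate in the blood. The Paigen diet is meant to push that further, but it kills young males of this line within about a fortnight. Not every lab gets the same outcome, so if I needed heavier disease, I would first check our survival through matching records or a monitored pilot of three or four rats lasting at least four weeks.

I only need mild root lesions, and normal feed produces those by six months without the early deaths. I will order normal feed.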